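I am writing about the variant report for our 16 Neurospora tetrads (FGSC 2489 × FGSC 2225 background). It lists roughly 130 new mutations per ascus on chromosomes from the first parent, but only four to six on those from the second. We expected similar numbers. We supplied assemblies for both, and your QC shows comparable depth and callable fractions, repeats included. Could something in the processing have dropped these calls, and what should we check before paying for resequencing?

The difference is very likely real, so hold off on resequencing. FGSC 2225 (Mauriceville) is largely deficient in repeat-induced point mutation (RIP), the source of most new mutations in a cross. It is a natural mutant of rid, a gene central to RIP, though the rest of its background may contribute. RIP acts in each parental nucleus before the two fuse, and a proficient partner such as 2489 does not appear to rescue 2225, so your counts are about what I would expect. Processing could have dropped calls, and I haven't seen your files, but these checks need only existing data.

- Start by comparing rid in your two assemblies, then look at the spectrum and positions. Clustered C-to-T and G-to-A changes, mostly in CpA context and in or near duplicated sequence, indicate RIP. They should dominate on 2489 chromosomes and be scarce on 2225, which may retain a little activity. If the parents look much closer once those are removed, you have largely explained the gap. Align each assembly to itself for matches of at least 100 bp and over 65% identity, and look for doubled parental coverage, which reveals collapsed duplications. Total repeat content is a poor guide, since old repeats have lost many of their targets.

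- Next, check whether the first parent's count is inflated. Identical variants recurring across independent asci probably existed in your stock or are assembly errors. Count each site once per ascus, and note which asci shared a perithecium, since they can share RIP events.

- Then test for lost calls. Map to each parental assembly and compare counts before and after every filter, especially those for mapping quality, clustered SNPs and parental assignment. Clusters of 2225 calls disappearing at one step would identify the fault. Keep the rare 3:1 calls and list them separately, because RIP changes can appear in just one meiotic product. The decisive test is to add simulated RIP clusters to reads from both parents and compare recovery, which would need to differ about 25-fold to explain your result.

If recovery is similar, report the rates separately by parent, since averaging them would roughly halve the proficient rate. Should doubt remain, Sanger sequence about ten sites in the progeny and the actual parental stocks, then consider long reads for the parents and one tetrad. More short reads would only reproduce any mapping bias.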